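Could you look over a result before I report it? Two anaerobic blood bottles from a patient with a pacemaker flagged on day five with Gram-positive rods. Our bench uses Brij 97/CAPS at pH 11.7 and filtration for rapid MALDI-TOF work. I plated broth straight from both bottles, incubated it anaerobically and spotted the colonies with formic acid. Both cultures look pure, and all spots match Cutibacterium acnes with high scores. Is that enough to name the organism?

Rejecting this identification because your bench uses an alkaline buffer would delay a sound result. The concern arises when cells spend two minutes in Brij 97/CAPS at pH 11.7 and are then filtered. C. acnes, despite its sturdy wall, and often Neisseria meningitidis can go unidentified, reportedly through lysis and loss at the filter. Findings differ among laboratories, so anyone using that route should check each target species in seeded blood bottles.

Your colonies grew from broth taken straight from the bottles. They met neither buffer nor filter, so proceed normally.

1. Confirm that calibration and the run controls passed.
2. Check that the scores meet your species threshold and that no unrelated organism matches closely.
3. Make sure that colony appearance and staining agree with the original smears.
4. Report C. acnes from both bottles, with their times to positivity.

This report needs no buffer experiment. Tell the clinical team whether the bottles came from separate draws, since that helps them distinguish device infection from skin contamination.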